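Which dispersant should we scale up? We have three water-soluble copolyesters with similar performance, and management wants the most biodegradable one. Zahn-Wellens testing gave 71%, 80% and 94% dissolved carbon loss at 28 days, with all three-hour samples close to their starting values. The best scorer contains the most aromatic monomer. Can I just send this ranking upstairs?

Not yet. Your winner might simply release the stickiest fragments. Three-hour samples miss later sorption, which counts as carbon loss and could reverse the ranking.

Run each candidate for 28 days in sealed respirometers with CO₂ traps, using 100–500 mg/L sludge solids and 2.5–4 mg solids per mg test carbon. Measure oxygen uptake and dissolved carbon in the same bottles. Rank by 100 × (test uptake − blank uptake)/theoretical oxygen demand. Oxygen below 60% and far behind carbon loss suggests removal without mineralization. This adaptation is unstandardized, so include replicates and reference controls.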